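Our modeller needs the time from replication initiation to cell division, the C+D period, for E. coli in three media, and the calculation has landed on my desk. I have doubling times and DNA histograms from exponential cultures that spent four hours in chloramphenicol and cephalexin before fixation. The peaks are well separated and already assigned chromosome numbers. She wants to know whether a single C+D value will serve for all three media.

I need C+D = τ·log₂(O), where τ is the doubling time and O is mean origins per cell. Can these files give me O?

They can only put a ceiling on it. Chloramphenicol shuts down protein synthesis quickly but allows some further initiation, and those late rounds finish as perfectly respectable peaks. If O is about a quarter too high, C+D gains τ·log₂(1.25), roughly a third of a generation. That error could create or hide a difference between media.

So I'll regrow the cultures, add 300 µg/ml rifampicin with 36 µg/ml cephalexin, and allow about four hours, confirming that the peaks are discrete and stable. O is then each chromosome number multiplied by its fraction of cells, summed over the peaks.

Dividing the old means by 1.25 won't do, because evidence for that size is thin and findings differ among labs. I'll check it by giving half of each culture 200 µg/ml chloramphenicol plus cephalexin instead. Until then, she gets C+D values marked as upper bounds, with no verdict on their equality.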